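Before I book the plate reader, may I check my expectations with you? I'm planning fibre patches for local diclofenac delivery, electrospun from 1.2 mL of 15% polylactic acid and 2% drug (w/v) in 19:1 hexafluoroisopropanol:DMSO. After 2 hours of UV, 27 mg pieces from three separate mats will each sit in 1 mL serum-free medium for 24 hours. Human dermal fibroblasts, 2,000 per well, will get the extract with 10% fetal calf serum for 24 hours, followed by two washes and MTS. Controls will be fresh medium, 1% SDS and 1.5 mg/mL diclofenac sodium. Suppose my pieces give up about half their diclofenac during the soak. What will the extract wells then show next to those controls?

I'll start with the dose. The spinning solution holds 180 mg polymer and 24 mg drug, so a dry 27 mg piece contains about 3.2 mg diclofenac. Half of that in 1 mL gives 1.6 mg/mL, or about 1.4 after adding serum. That nearly matches your drug control and approaches 5 mM, which I'd expect to injure fibroblasts badly. The albumin in 10% serum can bind only a small share.

Could retained DMSO do the killing? The whole mat receives 60 µL, so even if none evaporated, the extract would contain only roughly 0.6%. Substantial killing in a day generally takes several percent, so I can dismiss that. Hexafluoroisopropanol can also linger, but most evaporates, and each 1% left by weight would give only about 1.6 mM. In dried mats I'd expect it to be secondary to the drug.

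Then I wonder about the UV, because diclofenac is photolabile. Some photoproducts may form, mainly near the exposed surface, but rescuing the cells would require converting most of the drug into something harmless, which doesn't fit your assumed release. The washes should remove anything that might react with MTS, along with detached cells.

I therefore expect the extract wells to show a large loss of MTS signal, far below fresh medium and similar to the 1.5 mg/mL diclofenac control, probably approaching the SDS floor. The released drug is enough to explain this. A dilution series of the extract would show where it becomes tolerable.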